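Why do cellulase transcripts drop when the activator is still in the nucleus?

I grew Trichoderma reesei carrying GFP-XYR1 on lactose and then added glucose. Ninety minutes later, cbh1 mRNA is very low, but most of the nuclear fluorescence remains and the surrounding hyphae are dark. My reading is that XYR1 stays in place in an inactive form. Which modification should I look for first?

Best answer: First establish that XYR1 is still there. Its GFP can survive when the activator is degraded, and released GFP seems to cross the nuclear envelope poorly in T. reesei. Your pictures therefore fit destruction as well as inactivation. Breakdown inside nuclei is inferred, and the size of the error is unknown, so no correction factor will rescue the images.

Repeat the glucose addition, imaging and immediately freezing samples beforehand and at several later times. Prepare cold extracts with protease inhibitors and run an anti-GFP Western, about 20 µg per lane, keeping the 27 kDa region. Add untagged extract, a small amount of GFP-only extract, and a stable fusion to check for degradation during handling.

Measure unsaturated bands and calculate full-length signal over total GFP-specific signal. If this stays high, the fluorescence is credible and inactivation is worth pursuing. If it declines, follow the loading-normalized full-length band, and blot nuclear fractions to learn what remains in nuclei. For now, your data show lasting fluorescence and leave the amount of XYR1 open.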